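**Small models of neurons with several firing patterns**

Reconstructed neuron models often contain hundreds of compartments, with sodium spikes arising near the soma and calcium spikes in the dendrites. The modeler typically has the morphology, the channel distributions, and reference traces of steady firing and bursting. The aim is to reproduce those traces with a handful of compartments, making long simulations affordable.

Place one long, thin compartment with active dendritic properties between the soma and the collapsed tree. Collapse alone shortens the dendrite, which can cost Purkinje models their tonic firing and neocortical pyramidal models their bursts. Adding membrane load leaves that distance unrestored. Choose the connector's length at your own axial resistivity, correcting for dendritic area after each change. When bursting disappears, explore shorter as well as longer connectors, since both extremes can suppress it. The approach has qualitative support from just one Purkinje model, so check every firing mode against your reference traces.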